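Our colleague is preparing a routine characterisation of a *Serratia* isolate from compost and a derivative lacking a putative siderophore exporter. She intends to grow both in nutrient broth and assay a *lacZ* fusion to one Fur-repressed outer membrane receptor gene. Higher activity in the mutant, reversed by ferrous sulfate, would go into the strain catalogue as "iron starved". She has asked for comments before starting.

The assay will show whether this promoter is more active, but the catalogue entry claims more than that. A single Fur target can rise through another regulator. In *Vibrio cholerae* deprived of its six RND pumps, *hutA* rises during exponential growth in rich medium, while other Fur targets show no clear change. That rise requires CpxR, which controls an envelope stress response. A *Serratia* exporter mutant need not follow suit, but her design would give the same result whether it did or was really starved.

The ferrous sulfate control does not close the gap. Iron at 500 µM turns off Cpx in the *Vibrio* mutant, so reversal is the expected outcome for either source of the signal. I recommend four changes, of which the first and third matter most.

1. She should add at least three Fur targets from other operons, such as a siderophore synthesis gene, a *tonB* gene and a second receptor. RT-qPCR would spare her building more fusions. She should measure these and *cpxP* in both strains, in her own broth and at the same growth stage.
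2. She should show that each Fur target responds to iron limitation. About 130 µM dipyridyl for one hour is a starting point. Only then will a flat reading in the untreated mutant carry weight.
3. She should assay every elevated target in the parent, the exporter mutant and a *cpxR* deletion of each. The parental deletion shows whether CpxR affects ordinary expression, and the double mutant shows whether the rise needs it.
4. She should fix the interpretation beforehand. Several targets rising together call for an investigation of iron limitation. A lone rise that disappears without *cpxR* should be entered as Cpx-dependent expression, and that fusion dropped as her iron readout.

I would approve the work with these additions and leave the catalogue's phenotype field blank until they are complete.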